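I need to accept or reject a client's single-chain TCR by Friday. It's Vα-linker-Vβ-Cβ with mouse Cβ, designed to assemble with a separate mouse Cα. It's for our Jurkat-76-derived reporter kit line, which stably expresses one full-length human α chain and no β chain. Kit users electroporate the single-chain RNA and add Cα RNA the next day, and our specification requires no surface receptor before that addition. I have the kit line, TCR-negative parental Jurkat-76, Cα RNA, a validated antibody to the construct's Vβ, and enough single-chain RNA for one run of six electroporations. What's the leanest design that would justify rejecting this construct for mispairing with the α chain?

Surface Vβ on the kit line after single-chain RNA alone would breach the specification, but it would not establish mispairing. The proposed mechanism is credible, since mouse Cβ can pair with human Cα and the resident α chain has no competing partner. However, the construct might also reach the surface unaided, and the client would be right to raise that. The same RNA in parental Jurkat-76 separates these explanations.

A blank parental result only counts if those cells take up the RNA and can display the product. Poor delivery or inadequate CD3 would otherwise mimic dependence on α. Giving parental cells the single-chain and Cα RNAs together tests delivery, export and antibody recognition at once. Co-delivery departs from the kit protocol, but this arm only has to demonstrate competence, and it avoids a second pulse.

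The kit line has no β chain to bind the antibody, so its background should be low, and mock electroporations establish that without spending construct. A kit-line arm with Cα would help interpret a negative result but adds nothing to a rejection. Multimer staining is also unnecessary, because a mispaired receptor breaches the specification whether or not it binds antigen. The two lines could differ in more than α, but with parental export demonstrated, that is a remote explanation. Timing does matter, since expression from RNA is transient and the specification concerns the period before users add Cα.

Run three conditions in duplicate: kit line with single-chain alone, parental with single-chain alone, and parental with single-chain plus Cα. Stain live cells for surface Vβ the next day against mocks of each line. Reject for mispairing if both kit replicates are positive while parental cells stain only with Cα. I am confident that pattern would justify the rejection.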